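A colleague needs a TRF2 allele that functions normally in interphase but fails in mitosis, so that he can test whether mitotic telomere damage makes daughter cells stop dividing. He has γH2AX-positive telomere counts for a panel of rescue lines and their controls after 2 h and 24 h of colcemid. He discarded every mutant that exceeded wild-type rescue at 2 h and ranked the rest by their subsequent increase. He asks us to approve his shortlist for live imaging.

The discarded group may contain his best candidate. His filter assumes that mitotic foci take about four hours to appear, yet a single TRF2 substitution can apparently produce them within two.

Before choosing, he should count damaged telomeres in untreated interphase nuclei for every allele, verifying that knockdown raises the count and wild-type rescue lowers it. He should then compare each mutant with that rescue, assay by assay. Alleles with extra nuclear foci are unsuitable. Those with normal nuclei but elevated 2 h spreads indicate accelerated mitotic deprotection and belong on the shortlist.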